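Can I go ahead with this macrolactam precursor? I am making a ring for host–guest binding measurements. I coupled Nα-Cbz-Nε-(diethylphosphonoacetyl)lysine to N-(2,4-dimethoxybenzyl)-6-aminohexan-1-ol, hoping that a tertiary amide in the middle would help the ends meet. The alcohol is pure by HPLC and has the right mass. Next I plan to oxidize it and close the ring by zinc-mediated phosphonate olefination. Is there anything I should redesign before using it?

You can proceed with the compound you have.

There is a similar-looking case in which a central dimethoxybenzyl (Dmb) group causes trouble. When the amino alcohol is a 1,2-amino alcohol, oxidation leaves the substituted nitrogen on the aldehyde's α-carbon. Closure to the twelve-membered lactam can then fail completely, apparently through crowding, and the remedy is to carry Dmb on the lysine ε-nitrogen.

You used 6-aminohexanol. Five methylene groups will separate that nitrogen from the aldehyde carbon, so the electrophile is unhindered and the reason for relocating Dmb does not apply.

Run your planned reactions, starting with a small portion as you would for any new macrocycle.

1. Make the aldehyde with 1.2 equivalents of Dess–Martin periodinane in dichloromethane. Allow about 90 minutes and check by TLC.
2. Wash with thiosulfate and bicarbonate, dry, concentrate and use the residue promptly.
3. Prepare a THF mixture of zinc triflate, TMEDA and triethylamine at 2.2, 1.2 and 4 equivalents. Introduce the aldehyde across two hours, aiming for roughly 5 mM, and let it react overnight at room temperature.
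4. Isolate the product and establish by mass spectrometry that it is the monomer. An E-alkene should show a coupling of approximately 15 Hz, although tertiary amide rotamers may double the signals.
5. If you want both Dmb and Cbz removed, warm it to 50 °C in 9:1 TFA/thioanisole for four hours, following the reaction by LC-MS.

These conditions come from twelve-membered rings, so treat them as a starting point for your larger one and do not count on a particular yield. If dimer is prominent, dilute further or lengthen the addition. How much Dmb helps at your ring size is uncertain, and an unsubstituted control would tell you if you later need to optimize.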